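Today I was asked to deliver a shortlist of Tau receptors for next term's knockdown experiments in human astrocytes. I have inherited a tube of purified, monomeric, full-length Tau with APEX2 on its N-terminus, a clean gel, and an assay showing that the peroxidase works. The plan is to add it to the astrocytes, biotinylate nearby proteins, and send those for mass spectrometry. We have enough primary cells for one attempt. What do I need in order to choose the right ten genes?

I should make Tau with APEX2 at the C-terminus and compare it with the inherited protein before thawing any astrocytes. Purity and enzyme activity tell me nothing about attachment to cells. A bulky N-terminal tag can eliminate that attachment despite intact heparin-binding repeats, probably by covering a membrane-binding region. My ten genes could then come entirely from background labeling.

I will titrate both fusions and free APEX2 on neuroblastoma cells at equal molar doses around 200 nM. After 30 minutes at 4 °C without serum, I will wash cold and immunoblot the retained protein beside the inputs. Subtracting the free enzyme signal at each dose gives net binding, and I want the fusion for which that value climbs. The evidence on orientation is narrow, so even my new construct must pass.

That fusion goes onto the astrocytes with biotin-phenol and peroxide. I will rank proteins by enrichment over free APEX2, then check the leaders by co-immunoprecipitation with enzyme-free Tau and binding to purified ectodomains. Those that hold up can proceed to knockdown and uptake assays.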